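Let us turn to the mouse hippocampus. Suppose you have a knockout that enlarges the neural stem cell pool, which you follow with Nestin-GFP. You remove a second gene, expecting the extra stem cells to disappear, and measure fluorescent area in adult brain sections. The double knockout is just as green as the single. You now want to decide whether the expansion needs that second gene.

You cannot decide until you know which cells are green. Nestin-GFP also labels pericytes and oligodendrocyte precursors. If those accumulate while stem cells vanish, the area stays large and you reach the opposite of the truth.

So examine younger animals, and ask whether the signal was missing before it expanded. Then locate each cell in single confocal planes. Count subgranular cells with Sox2 and a radial GFAP-positive process separately from PDGFR-beta-positive cells on vessels and Olig2-positive cells. Substitution is only a possibility here, and those counts are how you test it.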